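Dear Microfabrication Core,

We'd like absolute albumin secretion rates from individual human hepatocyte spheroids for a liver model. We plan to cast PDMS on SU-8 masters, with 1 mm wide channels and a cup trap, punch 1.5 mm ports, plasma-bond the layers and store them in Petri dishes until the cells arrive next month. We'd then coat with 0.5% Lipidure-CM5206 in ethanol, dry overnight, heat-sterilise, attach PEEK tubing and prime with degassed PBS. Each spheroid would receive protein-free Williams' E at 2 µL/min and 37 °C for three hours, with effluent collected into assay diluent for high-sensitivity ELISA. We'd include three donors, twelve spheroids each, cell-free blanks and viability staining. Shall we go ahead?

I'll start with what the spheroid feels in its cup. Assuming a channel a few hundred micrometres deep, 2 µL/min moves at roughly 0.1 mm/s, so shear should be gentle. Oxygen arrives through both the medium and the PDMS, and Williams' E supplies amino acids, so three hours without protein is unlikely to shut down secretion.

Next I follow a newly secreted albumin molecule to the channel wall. A spheroid may release only a few nanograms in three hours, while bare hydrophobic surfaces can bind roughly a hundred nanograms per square centimetre. With no other protein competing, even a partly exposed wall could take much of the sample.

So what would hold the Lipidure on that wall? After a month, the plasma activation will have faded, leaving mobile, low-energy silicone. The polymer forms no covalent bond to it, and ethanol barely swells PDMS, so the chains have little chance to enter the surface. They may simply dry into a loose deposit that gives little protection under flow. A solvent that swells PDMS should instead let them penetrate and become trapped as it shrinks. If the coating failed, your blanks would still be clean and your spheroids viable, but every rate would read low.

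I would make two changes before going ahead. First, apply the 0.5% Lipidure from a swelling solvent, such as nine volumes of chloroform to one of ethanol, checking a spare chip for distortion and drying to constant mass to protect the cells. Second, confirm near-complete recovery of about 5 ng/mL albumin through a sterilised device, tubing included, at 2 µL/min for three hours.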